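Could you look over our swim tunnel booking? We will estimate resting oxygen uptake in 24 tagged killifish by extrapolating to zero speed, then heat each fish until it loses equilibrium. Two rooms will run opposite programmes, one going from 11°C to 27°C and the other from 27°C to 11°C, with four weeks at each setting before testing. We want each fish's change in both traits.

Pooling opposite programmes is standard, but it cannot cancel an effect that runs one way. Fish previously kept and tested warm can retain lower metabolism and roughly 1°C of extra heat tolerance after four cold weeks, while earlier cold leaves no evident trace. You would overstate metabolic change and understate tolerance change.

Start both rooms at 11°C. Otherwise, give the cooled room six to eight weeks. That duration is untested, so check for a plateau in spare fish, using each once, and estimate the difference between programmes separately at each temperature.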